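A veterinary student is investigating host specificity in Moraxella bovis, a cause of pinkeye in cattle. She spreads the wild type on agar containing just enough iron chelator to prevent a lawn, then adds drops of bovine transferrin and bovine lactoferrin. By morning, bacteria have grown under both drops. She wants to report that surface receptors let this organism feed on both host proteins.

Question 1: Do her plates establish receptor use?

Answer: No. Other transporters may capture iron released at a drop even when the surrounding agar supports nothing.

Question 2: How should she set the chelator level?

Answer: She should titrate it for each protein, accepting levels where the matching receptor knockout cannot grow but wild type flourishes. Values from other species may not transfer.

Question 3: Why not simply use the highest level?

Answer: Severe restriction can make accessory genes seem indispensable. Any candidate mutant needs testing at both the lowest and highest accepted levels.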